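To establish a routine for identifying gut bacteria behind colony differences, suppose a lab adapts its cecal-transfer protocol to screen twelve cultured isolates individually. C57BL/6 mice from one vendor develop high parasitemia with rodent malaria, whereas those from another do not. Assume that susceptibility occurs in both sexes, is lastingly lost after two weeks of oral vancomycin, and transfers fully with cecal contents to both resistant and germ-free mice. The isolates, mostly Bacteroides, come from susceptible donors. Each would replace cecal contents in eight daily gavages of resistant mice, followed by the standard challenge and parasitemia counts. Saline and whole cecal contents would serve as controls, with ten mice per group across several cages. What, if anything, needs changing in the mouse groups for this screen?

Susceptibility occurs in both sexes, so sex gives me no reason to add groups. Ten mice across several cages is reasonable for a large effect, provided I analyze with cage in mind. Saline covers repeated gavage, and whole cecal contents show that the recipients can become susceptible.

But does that positive control show that they could respond to one isolate? Cecal contents bring the causal organism together with any partners that feed it, help it establish or act with it on the host. An isolate arrives alone in an intact community from another vendor. Eight gavages give repeated exposure, but cannot supply missing partners or guarantee an open niche. An organism that really contributes could therefore score negative while both controls work perfectly.

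Germ-free recipients would remove the competition, and they respond to whole contents. However, they would also require each isolate to act alone, which none of the transfers establishes. Giving resistant mice antibiotics might open a niche, but would leave the same problem of missing partners.

The vancomycin result offers a better background. Treated mice from the susceptible vendor stay resistant, suggesting that something necessary is lost and does not return, while part of the original community presumably survives. Because the loss lasts, I can withdraw the drug before adding isolates. Does vancomycin argue against Bacteroides as candidates? Not decisively, since oral dosing reaches gut concentrations that can suppress them, and indirect losses are possible too. The drug may also remove necessary partners, so rescue is not guaranteed. Still, these mice offer the best chance that one isolate supplies the missing piece.

That fits the aim of finding bacteria behind the colony difference, whereas the original screen detects only those able to convert a resistant community unaided. A positive would mean that the isolate restores susceptibility in this background, and a negative would not exclude a role.

I would change the recipients to susceptible-vendor mice given two weeks of vancomycin and a washout, keeping ten per group across several cages. The saline and whole-cecal controls should use those same pretreated mice, to show that resistance persists and can be reversed. I would also check fecal colonization before challenge, so that failure to establish is not read as lack of effect.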